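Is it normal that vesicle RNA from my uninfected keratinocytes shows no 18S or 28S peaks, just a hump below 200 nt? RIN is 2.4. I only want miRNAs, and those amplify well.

Yes, that is normal. Vesicle RNA is mostly short RNAs and fragments, with little or no intact ribosomal RNA. RIN depends largely on the 18S and 28S peaks, so 2.4 tells you very little about this kind of sample. Strong ribosomal peaks would be more concerning, as they can indicate cells or debris in the preparation.

Since your miRNAs amplify well, carry on. For qPCR, use consistent starting volumes and cell numbers, add a spike-in such as cel-miR-39 after lysis to track recovery, and normalise to several miRNAs that are stable in your samples, as U6 is unreliable in vesicles. If you haven't already, run unconditioned medium through the same preparation once, because serum and the bovine pituitary extract in many keratinocyte media can contribute miRNAs.

If you send the samples for small RNA sequencing, tell the facility that they are vesicle RNA so they don't reject them on RIN.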